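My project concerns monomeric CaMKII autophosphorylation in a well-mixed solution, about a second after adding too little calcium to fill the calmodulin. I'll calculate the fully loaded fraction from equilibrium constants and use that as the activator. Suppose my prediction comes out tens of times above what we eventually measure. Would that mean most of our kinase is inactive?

No, that wouldn't establish inactive kinase. Under these conditions, your shortcut can predict around 100 times more autophosphorylation than lobe-resolved kinetics, so model choice alone could cover that discrepancy.

Recalculate with mass-action binding of zero, one or two ions per lobe, for free and kinase-bound calmodulin, conserving total calcium. Constrain rates with dissociation data and microscopic reversibility. Have paired subunits phosphorylate at roughly 1 per second when calmodulin is full, and 10 to 20 times slower with one lobe loaded. Compare your measurement with that prediction before replacing the enzyme.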